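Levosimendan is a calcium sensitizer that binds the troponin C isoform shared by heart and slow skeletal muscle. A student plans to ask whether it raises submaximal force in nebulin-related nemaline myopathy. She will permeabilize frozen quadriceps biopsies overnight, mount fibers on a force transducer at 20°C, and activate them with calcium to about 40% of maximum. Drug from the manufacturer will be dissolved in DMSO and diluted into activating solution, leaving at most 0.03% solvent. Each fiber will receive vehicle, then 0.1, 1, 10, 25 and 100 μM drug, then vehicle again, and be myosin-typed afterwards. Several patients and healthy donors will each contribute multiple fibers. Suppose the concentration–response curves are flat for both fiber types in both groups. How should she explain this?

Let's take the fiber types separately. Fast fibers use a different troponin C, so we had little reason to expect a response there. The slow fibers are the informative ones, because they carry the target. Their curves are flat in healthy donors too, so we cannot blame nebulin deficiency.

Could the drug simply be inactive as she prepares it? Every group gets the same stock, so a dead stock would flatten everything. But this is manufacturer's material in a suitable solvent, and its action on troponin needs no membrane, metabolism or second messenger. It sensitizes permeabilized cardiac muscle at roughly micromolar concentrations, and she goes up to 100 μM. We would need to lose roughly 99% of the activity to hide a comparable response. Some precipitation at the top dose is conceivable, but that would not erase the effect at 10 or 25 μM. Near-total failure is unlikely, although running the same solutions on permeabilized cardiomyocytes would be a useful confirmation.

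Could the assay be missing a shift? At 40% activation we are on the steep part of the force–calcium curve, where sensitization shows best. The closing vehicle reading also reveals rundown, which would have to match the drug's effect at every dose to leave a flat line.

That leaves the biology. Sharing troponin C does not mean sharing the whole regulatory switch. Slow skeletal muscle has different troponin I and T isoforms, and these can affect both drug binding and whether binding produces extra force.

So she should report a real negative: levosimendan up to 100 μM does not measurably raise submaximal force in these quadriceps fibers at 20°C, whether healthy or diseased. She can offer the different troponin partners as a plausible, untested explanation. The result gives no support for using the drug as a direct limb-muscle calcium sensitizer in this myopathy.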